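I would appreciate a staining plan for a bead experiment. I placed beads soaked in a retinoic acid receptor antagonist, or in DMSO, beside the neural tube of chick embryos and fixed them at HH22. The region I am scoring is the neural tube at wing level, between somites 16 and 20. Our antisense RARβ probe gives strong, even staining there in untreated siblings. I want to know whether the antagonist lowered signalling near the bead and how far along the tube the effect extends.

Go ahead with RARβ. It becomes misleading in the late chick tailbud, where it stains weakly despite active signalling and Crabp2 is the better readout. You are scoring neural tube flanked by somites, where RARβ is a useful reporter, and you already have a strong baseline in the very cells you want to assess.

1. Check each embryo's stage and bead position. Before staining, exclude any in which the bead was lost or the operation damaged the neural tube.

2. Process antagonist, DMSO and untreated embryos in one run. Use the same probe batch, permeabilisation, hybridisation temperature and washes, and include a sense control to judge background.

3. Develop all groups for the same time. Stop when the untreated neural tube is clearly stained but not saturated, since prolonged development can conceal a partial reduction.

4. Photograph the whole embryos with fixed lighting and exposure. Record which somite lies beside each bead, because beads can fall out during sectioning.

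5. Cut serial transverse sections of constant thickness through somites 16 to 20. Keep them in order and note any missing sections.

6. Have the slides coded, then score neural tube staining as normal, reduced or absent. Compare the bead side with the opposite side and with DMSO embryos at the same level. The antagonist may cross the midline, so the DMSO group is your main reference.

7. Estimate the affected length by multiplying the number of consecutive sections with reduced staining by their thickness. Report that length and the proportion of embryos affected, counting each embryo as one replicate.

A reduction near antagonist beads that is absent near DMSO beads supports the ordinary conclusion that signalling fell locally. Describe its extent as the region of reduced RARβ expression, since stain intensity does not measure retinoic acid concentration.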